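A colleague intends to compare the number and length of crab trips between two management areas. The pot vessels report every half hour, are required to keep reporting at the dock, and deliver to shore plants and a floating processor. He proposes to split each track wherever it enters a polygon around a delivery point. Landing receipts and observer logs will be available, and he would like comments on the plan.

Tracks like these are assembled from separate transmissions, so a delivery shows up in a polygon only if a report is received from inside it. A reporting requirement does not guarantee that. North Pacific pollock vessels on the same schedule can lack an in-port record at one end of about one trip in eight, most likely chiefly from interrupted transmission. A missed delivery lowers the count and can more than double a duration.

Whether crab vessels behave similarly needs checking. He should compare polygon calls with observer times in both areas, since receipts are dated too coarsely. If nearly all calls appear and durations agree within an hour, allowing for dock travel, his plan stands.

For errors during regular reporting, he should correct the zones or get more frequent positions for brief stops. For errors during long silences, he should infer calls from distance, speed and gap length, tuned per delivery point. He should then complete missing end ports from date-checked receipts and extend trips to the dock before comparing areas.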